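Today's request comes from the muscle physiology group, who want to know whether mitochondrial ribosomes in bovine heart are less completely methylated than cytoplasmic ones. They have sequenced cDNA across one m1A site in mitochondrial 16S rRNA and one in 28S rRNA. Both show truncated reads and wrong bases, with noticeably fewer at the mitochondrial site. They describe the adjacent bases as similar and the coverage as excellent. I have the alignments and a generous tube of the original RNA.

A methylated molecule can produce a perfectly normal read, because reverse transcriptase sometimes crosses m1A and inserts the correct T. The frequency depends on the site, and similar adjacent bases don't guarantee similar frequencies. The quieter mitochondrial site could therefore hold less, as much or more m1A. A severalfold underestimate is possible at any depth of coverage.

I'll start by calculating a, the share of reads covering the 3′ neighbour that terminate there, and m, the share of mismatches among reads covering the site. These combine as s = a + (1 − a)m.

Next I need to establish that the signal is m1A, since modifications such as N6,N6-dimethyladenosine can resemble it. A methyltransferase knockout would be ideal. I have none for this tissue, so I'll correct for background with unmodified transcripts, confirm m1A chemically in the fragments below, and mention the weaker control.

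My interim report will put each occupancy between s and 100%, on the assumption that the library recovers stopped and read-through products equally. It will not hint at an order. Matching oligos wouldn't rescue the comparison, because even a straight calibration line may have the wrong slope for native rRNA.

The deciding measurement comes from the tube. I'll isolate a fragment around each site, since a whole digest would pool them, and run nucleoside LC-MS with an isotope-labelled internal standard. Moles of m1A per mole of fragment equal (m1A/A) times its number of adenosines. I should allow about 10% error and check that the fragments account for the total m1A in their purified parent rRNAs.

Finally, s divided by measured occupancy gives each site's detection probability. Unequal detection rests on little evidence, and RNA structure is only a suspected cause, so these values will show whether it matters here. I can reuse each only at its own site with the same enzyme and conditions. Following one site across hearts would be safer than comparing sites, though still semi-quantitative.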